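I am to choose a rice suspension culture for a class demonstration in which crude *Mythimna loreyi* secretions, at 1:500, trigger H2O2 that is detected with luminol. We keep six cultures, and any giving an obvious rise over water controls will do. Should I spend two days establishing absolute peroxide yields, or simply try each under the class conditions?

Raw biological fluid will reach the detector, and its ingredients may make amounts read low. Impure blood culture DNA can similarly disable sequencing pores, probably through carried-over contaminants. These secretions do dim luminol at 1:500, enough to hide a leaf strip's burst, which is why strips call for material dialyzed at 3.5 kDa and applied at 1:100.

To mislead me, though, the dimming would have to be mistaken for low production. I am claiming nothing about production. A culture that shines through is suitable, and one that doesn't is unsuitable for this class, whatever the reason. I will try each with crude secretions and keep one with a clear rise.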